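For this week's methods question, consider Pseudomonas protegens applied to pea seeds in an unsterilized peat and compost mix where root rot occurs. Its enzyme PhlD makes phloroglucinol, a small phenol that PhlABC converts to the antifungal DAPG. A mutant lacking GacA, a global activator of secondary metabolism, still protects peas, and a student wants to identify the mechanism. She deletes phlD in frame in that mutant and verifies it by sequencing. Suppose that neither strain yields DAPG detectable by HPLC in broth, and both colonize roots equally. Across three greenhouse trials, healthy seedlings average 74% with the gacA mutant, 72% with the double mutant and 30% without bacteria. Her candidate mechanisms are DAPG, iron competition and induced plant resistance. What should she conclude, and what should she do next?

At face value, 74% against 72%, with 30% in untreated pots, says that DAPG is dispensable. Unequal colonization isn't masking a difference, and there is ample disease to reveal a substantial loss of protection. The deletion is verified and in frame, so I accept that PhlD is unnecessary for most of the effect.

Does removing PhlD remove DAPG, though? It removes the cell's own supply of phloroglucinol, while leaving the enzymes that convert it intact. In broth that should be enough. These bacteria, however, are in unsterilized peat and compost beside germinating seeds. I know from general biochemistry that microbes can release phloroglucinol while breaking down plant flavonoids and tannins, and resident pseudomonads may make it too. A small, diffusible precursor supplied from outside could bypass the deletion in precisely the place where protection was scored.

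Against that, losing GacA should strongly reduce expression of the converting enzymes, and neither strain makes detectable DAPG in broth. That makes DAPG the less likely mechanism. But the reason to delete phlD at all was that the pathway might operate on roots without GacA. If it does, PhlABC would probably be present, since these genes normally share an operon with phlD. The broth result cannot settle this, because it reproduces neither the root signals nor the outside precursor. Whether the mix supplies enough is unknown, so this remains a risk.

Could resident organisms simply be making DAPG themselves? They are also in the untreated pots, so their unaided activity cannot explain the benefit. And moving straight to iron or induced resistance would leave the ambiguity in place, especially as DAPG can itself induce plant defenses.

She should conclude that protection does not require phlD, while keeping DAPG open. Her next step is to delete phlA, phlC and phlB in the double mutant and compare it with its parent in the same mix. Lost protection would implicate conversion of borrowed precursor. If protection persists, as I think more likely, she can drop her strain's DAPG and turn to iron competition.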